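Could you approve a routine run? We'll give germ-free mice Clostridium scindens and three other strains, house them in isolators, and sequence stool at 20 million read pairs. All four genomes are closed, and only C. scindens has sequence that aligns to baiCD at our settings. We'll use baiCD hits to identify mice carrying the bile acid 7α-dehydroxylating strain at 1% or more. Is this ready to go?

Depth is the usual worry, but at 1% abundance your run should yield around a hundred fragments of this gene.

What made me pause was one marker standing for a whole population. When other populations share a marker, they get counted too, and the target can seem present where it's missing. In stool from short bowel patients, baiCD turns up with baiA, baiB, baiF and baiH even where secondary bile acids are nearly absent, probably because other bacteria have similar genes. That is why those samples are better judged on baiE.

Such an error requires another organism to supply the matching reads. You know every member of your community and its entire genome, and none of the other three can do so. Your baiCD hits therefore report C. scindens, and you can run the plan as written.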